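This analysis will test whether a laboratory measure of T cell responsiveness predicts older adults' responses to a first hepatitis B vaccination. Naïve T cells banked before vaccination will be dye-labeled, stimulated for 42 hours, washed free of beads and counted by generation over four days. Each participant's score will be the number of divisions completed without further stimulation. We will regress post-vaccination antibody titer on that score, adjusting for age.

Scores obtained under IL-2 blockade alone could distort the regression, because cell death makes late division estimates unreliable. Scoring wells will therefore receive IL-2 (31.6 U/mL) in addition to MQ1-17H12 anti-IL-2 (5 µg/mL) and basiliximab (1 µg/mL). With CD25 blocked, this excess over neutralizing capacity maintains survival without appreciably adding divisions. The score will be the maximum over time of Σ(i × N_i/2^i)/Σ(N_i/2^i), where N_i counts live cells in generation i. As supporting evidence is limited, we will first verify improved survival and unchanged division against blockade alone, lowering IL-2 if division increases.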